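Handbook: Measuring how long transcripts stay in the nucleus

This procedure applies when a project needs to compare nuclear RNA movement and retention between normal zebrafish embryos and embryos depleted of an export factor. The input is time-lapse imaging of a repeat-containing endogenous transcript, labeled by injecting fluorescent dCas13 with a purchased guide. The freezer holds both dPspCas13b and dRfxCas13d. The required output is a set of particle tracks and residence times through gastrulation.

Weak labeling breaks tracks and shortens apparent residence times. The most consequential decision is made when the guide is ordered.

1. Write out the guide's orientation. PspCas13b uses 5′-spacer-repeat-3′, whereas RfxCas13d uses 5′-repeat-spacer-3′. An order copied from one to the other puts the chemistry on the wrong part.
2. Modify only the free spacer end. For PspCas13b, request 5′ Cy3, 2′-O-methyl phosphorothioate (MS) on the first three nucleotides, or both. For RfxCas13d, request MS on the last three. Spacer modification generally lifts spots further above the noise.
3. Write "direct repeat unmodified" on the order, and require HPLC purification. Suppliers may otherwise protect both ends as they do for Cas9. Cas13 must recognize the repeat, and Cy3 there can leave dPspCas13b with no signal. Evidence for this is limited and does not condemn every repeat modification, but that end needs no protection over our imaging period.
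4. Assemble about 5.6 µM protein with 8.4 µM guide, and deliver about 1 nL at the one-cell stage. This loads the protein before it enters the embryo.
5. Adjust the doses by signal-to-noise. A third as much guide may suffice. More dPspCas13b tends to add background, while more dRfxCas13d can improve labeling.
6. Inject siblings with unmodified and non-targeting guides. The first shows whether the chemistry helps on your target, and the second reveals nonspecific spots.
7. Detect nuclear puncta in the protein channel, omit the larger nucleolar aggregates, and validate by single-molecule FISH. Cy3 is visible even from a useless guide and can form nonspecific cytoplasmic dots.
8. Begin tracking only when both embryo groups show comparable contrast, using the same guide batch and settings. Otherwise, a difference in detection can pass for a difference in export.

Nonrepetitive transcripts and other organisms need their own validation.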